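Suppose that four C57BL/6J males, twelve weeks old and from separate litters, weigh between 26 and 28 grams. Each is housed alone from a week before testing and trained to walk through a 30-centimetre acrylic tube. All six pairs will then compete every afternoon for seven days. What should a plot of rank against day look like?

Begin by asking when the relationships being plotted could have formed. Here the only opportunity is the assay itself. A procedure that detects a social order need not be enough to build one, although it will always sort its subjects from first to last.

The familiar plot, with lines that soon run flat, comes from cagemates. These four share only moments in a tube, which probably supply too little territorial experience. Be prepared, therefore, for lines that cross all week and pairs whose winner often reverses. Taking day seven as the true hierarchy could mean labelling noise. Not every laboratory sees this, so reversal rates must be measured locally.

To give stable ranks a better chance, precede the tournaments with a resident-intruder round robin. Under dim red light, each male visits each rival's cage for 30 to 60 minutes, twelve visits in about six days. Calculate A/(A+B), where A is his defensive time and B is his opponent's. High values predict low rank, whereas attacks and these small weight differences do not. Then run two tube round robins daily for at least a week, compare stability with simulated coin flips, and accept an order only when it survives four successive round robins.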